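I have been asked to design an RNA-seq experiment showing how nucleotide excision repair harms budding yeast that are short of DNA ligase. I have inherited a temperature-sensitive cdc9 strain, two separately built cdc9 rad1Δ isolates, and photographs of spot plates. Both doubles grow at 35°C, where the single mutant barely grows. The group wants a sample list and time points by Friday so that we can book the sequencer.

My whole design assumes that the doubles are still short of ligase, and nobody has measured that. Many temperature-sensitive proteins are unstable, so anything that restores their abundance improves growth. Faulty ligation also generates mutations while poor growth selects for suppressors, possibly even at permissive temperature. Both isolates went through that selection, so their agreement settles little. I could spend the budget profiling cells that simply have their ligase back.

The blot therefore comes before the booking. I will grow wild type, the single mutant and the two photographed isolates at permissive temperature, shift them to 35°C for three hours, and probe for ligase and a loading control. The single mutant's band must be depleted for the comparison to work. If a double keeps its ligase, it comes off the sample list, and I will report rescue associated with restored protein, with no claim about excision repair.

I also need a better test of the pathway, since Rad1 works in recombination too. I will delete RAD2 in the ligase mutant. If growth is unchanged, excision repair is an unlikely explanation.

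Next I will dissect fresh tetrads to see how newly formed doubles behave, and blot any rare survivors as possible suppressed strains. A ligase degron would give me an independent test.

Even a strong band would not prove a suppressor, because the deletion itself might affect abundance. To find the cause, I will backcross to see whether rescue separates from rad1Δ, add RAD1 back, and sequence the cdc9 allele. These tests matter with a faint band too, since a suppressor could restore activity or bypass the defect.

Friday's plan will make sequencing conditional on four results: ligase stays low, rad2Δ also rescues, rescue follows the deletion, and restoring the gene reverses it.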